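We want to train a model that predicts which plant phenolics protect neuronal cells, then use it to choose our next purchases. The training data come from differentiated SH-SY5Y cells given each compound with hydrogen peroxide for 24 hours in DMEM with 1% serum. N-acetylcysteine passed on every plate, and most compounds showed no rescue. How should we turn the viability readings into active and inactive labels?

Each reading reflects compound, medium and injury together. DMEM with 1% serum can mask rescue, so a flat response has two possible origins: inactivity or hidden protection. N-acetylcysteine protects in both DMEM and Neurobasal, so it cannot distinguish them.

Labeling therefore requires a second condition. Move cells into serum-free Neurobasal-A with 0.4% antioxidant-free B27 one day early, then add compounds with peroxide, matching injury to parallel DMEM wells. Include 5 µM carnosic acid as a medium-sensitive reference. Evidence beyond that compound is lacking, so check whether your negatives change, and assign labels per medium before training.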